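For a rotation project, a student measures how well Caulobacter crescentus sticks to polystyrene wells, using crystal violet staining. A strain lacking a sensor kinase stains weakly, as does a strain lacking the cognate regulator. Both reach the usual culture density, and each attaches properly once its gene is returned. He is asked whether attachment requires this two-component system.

**1. What has he shown so far?**

He has shown that losing either gene impairs attachment. The surviving protein might be responsible, since a solitary kinase can act on other regulators and a solitary regulator can escape being switched off. Returning the gene ends that solitary state, so rescue does not prove a requirement.

**2. Which experiment decides the matter?**

He should build an unmarked, in-frame double deletion. He should then stain it alongside the wild type, both singles and all three complemented mutants, using near-native expression and empty-vector controls. Weak attachment in the double, rescued by both genes, means that normal attachment needs the system.

**3. What if the double attaches like the wild type?**

Provided the confidence interval excludes a meaningful defect, the system is dispensable in this assay despite the two defective singles. It might still be redundant or matter elsewhere. Harm from a leftover protein is a plausible but poorly established explanation, which he can check by expressing each gene alone in the double and seeing whether attachment falls.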